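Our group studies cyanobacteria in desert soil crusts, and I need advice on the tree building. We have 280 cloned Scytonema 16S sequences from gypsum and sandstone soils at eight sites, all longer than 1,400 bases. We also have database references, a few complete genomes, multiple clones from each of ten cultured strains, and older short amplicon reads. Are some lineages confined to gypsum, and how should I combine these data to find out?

The decisive job is to make sure you compare equivalent gene copies. Some Scytonema strains carry divergent 16S copies, and each clone captures only one. In a combined tree, a single organism could appear twice, and uneven sampling could make one branch look confined to gypsum. Neither chimera checks nor bootstrapping would reveal this.

1. Align the long sequences with individual copies from your genomes and cultures. Seek blocks that separate copies within a strain and recur across strains. Soil clones alone cannot distinguish copies from coexisting strains. If each strain's copies cluster together, skip the filtering.

2. Label every sequence by those diagnostic positions, including all database references. Do not rely on a fixed identity cutoff, and withhold ambiguous sequences.

3. Select the type best represented among references. Count what each soil loses, and analyze another type separately if it contains much of your data.

4. Realign with suitable cyanobacterial outgroups, for example using MAFFT Q-INS-i.

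5. Infer parsimony, maximum-likelihood, and Bayesian trees, using GTR with gamma-distributed rates for the latter two. Bootstrap the first two 1,000 times and confirm Bayesian convergence.

6. Calculate the relative Robinson–Foulds distance for each pair. For fully resolved trees with n tips, this is the number of splits present in only one tree divided by 2(n − 3). Disagreement can remain large after filtering.

7. Take the strict consensus and consider only its clades, preferring those spanning several samples and sites. They can persist even when the backbone collapses.

8. Remove other copy types from the short reads, flagging reads that miss the diagnostic positions. Assign the rest with a naive Bayesian classifier trained on your clades at 80% confidence. Unassigned reads may simply be uninformative.

How much mixing copies distorts a tree is poorly measured, so check by marking type and soil on an unfiltered tree. Branches separating one strain's copies cannot represent different organisms. Methods can also share biases, and fine ecological distinctions may require genomes.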